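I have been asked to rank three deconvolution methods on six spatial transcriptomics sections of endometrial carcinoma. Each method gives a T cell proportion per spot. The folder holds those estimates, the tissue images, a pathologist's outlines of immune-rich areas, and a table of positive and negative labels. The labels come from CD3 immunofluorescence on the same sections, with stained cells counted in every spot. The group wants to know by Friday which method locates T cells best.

Reference labels arise either from someone circling what catches their eye or from a measurement of each spot. Circling can skip whole infiltrates, so a method that finds them gets charged with false positives. If my labels came from the outlines, I would first have the disputed spots regraded blind, mixed with outlined and random ones. But CD3 cells were counted in every spot here, so each negative was actually measured. That review is unnecessary. I will compute AUROC and average precision against the table, section by section, and rank the methods.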